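Can waiting longer make an effect harder to see? When the trafficking protein dynamin is blocked in a fly larva's gut, fat export falters and droplets pile up within six hours. By the next day they have largely dwindled, possibly because uptake fails too. A next-day dissection can therefore miss the retention.

Any short-lived response has to be observed on a schedule counted from its onset.

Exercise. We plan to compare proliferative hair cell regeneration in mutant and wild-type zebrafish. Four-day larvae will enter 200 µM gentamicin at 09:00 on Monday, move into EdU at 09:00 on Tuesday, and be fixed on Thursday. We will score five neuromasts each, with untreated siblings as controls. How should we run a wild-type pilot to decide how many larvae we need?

Solution. Sample size depends on the effect available to measure, and this schedule leaves the first day unrecorded. As with the droplets, the interesting part may have passed by then, although the mechanism differs. Hair cell death corresponds to the export block, and a wave of DNA synthesis to the fat build-up. That wave peaks roughly 12 to 21 hours after acute injury, so probably on Monday night. The pilot could show almost no difference from controls and demand an enormous sample.

Extra larvae cannot restore an increase that EdU added at washout has missed. On Monday, give 500 µM EdU along with the gentamicin, and give controls EdU only. On Tuesday, fix a subset to count surviving hair cells and move the rest to plain medium until Thursday. Average labelled hair cells per larva, confirm that treated larvae exceed controls, and calculate sample size from that difference and the variation between larvae.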